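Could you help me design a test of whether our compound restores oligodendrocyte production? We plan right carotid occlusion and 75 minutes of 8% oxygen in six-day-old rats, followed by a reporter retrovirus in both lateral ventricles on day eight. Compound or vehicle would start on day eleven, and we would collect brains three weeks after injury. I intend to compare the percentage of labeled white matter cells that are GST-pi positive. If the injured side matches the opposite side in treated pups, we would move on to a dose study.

Base that decision on oligodendrocyte counts as well as percentages. With your protocol, the injured hemisphere ends up with fewer labeled cells overall, so its percentage could look normal while it remains well short of labeled oligodendrocytes.

1. Run a few untreated pups first. Count labeled cells in matched sections 48 hours after injection and, in littermates, at your endpoint. At each time, calculate R = injured count / contralateral count. Include hypoxia-only shams to see whether the opposite hemisphere is a fair reference.

2. Set your sampling from endpoint R. The first remedy to try is about 1/R times as much injured tissue. If R were 0.5, you would score twice as many sections on that side, then check that this supplies enough cells.

3. In the main experiment, stain for GST-pi and GFAP and score blind to treatment. Keep weakly stained and double-negative cells apart from the clear positives. Express counts per matched section so that the extra sampling does not inflate them.

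4. Calculate white matter R at the endpoint for every pup in both arms, since the compound might change it. The injured-to-contralateral ratio of labeled oligodendrocytes is R × (injured GST-pi fraction / contralateral GST-pi fraction). This is the calculation your conclusion rests on. With identical percentages and an R of 0.5, your proposed criterion would declare full recovery in a hemisphere with half as many labeled oligodendrocytes.

5. Compare that ratio between compound and vehicle, using the pup as the unit. Inspect each side's counts too, since a fall on the contralateral side would also raise the ratio. The labeling gap is present by day ten, before your first dose, so a useful compound may not close it entirely.

Advance to the dose study if treated pups have convincingly more labeled oligodendrocytes per injured-side section than vehicle pups. Do not advance on the percentage alone.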